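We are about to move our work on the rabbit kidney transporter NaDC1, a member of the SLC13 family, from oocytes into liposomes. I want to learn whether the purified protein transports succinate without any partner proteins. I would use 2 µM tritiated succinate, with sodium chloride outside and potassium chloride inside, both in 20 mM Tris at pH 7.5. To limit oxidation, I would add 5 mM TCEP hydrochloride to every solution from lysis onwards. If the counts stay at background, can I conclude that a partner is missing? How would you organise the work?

Most people would run the assay as written and, on seeing a flat trace, add more protein or try other lipids. All those attempts would contain the same TCEP. At 5 mM, this reductant eliminates uptake of 1 µM succinate by liposomes carrying cysteine-free VcINDY, a bacterial relative of your transporter. Whether NaDC1 responds that way is unsettled, but such inhibition would look exactly like a missing partner. If you can manage without a reductant, drop it. Otherwise, proceed as follows.

1. Make up your intended buffers, TCEP included, and measure their final pH. The hydrochloride can overwhelm 20 mM Tris.
2. Prepare a neutralised TCEP stock and record how much base it takes. If the original stock lowered the pH, retire it.
3. Divide your cells before lysis. Use 5 mM neutralised TCEP for one portion throughout purification, liposome preparation and uptake, and keep the other free of it.
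4. Match pH, sodium and potassium between the portions, allowing for the base. Sodium drives transport, so a mismatch could change the rate by itself.
5. Prepare protein-free liposomes in each condition.
6. Take early time points, subtract the protein-free counts and compare initial rates for equal amounts of protein.
7. If both portions are active and their rates agree, adopt 5 mM neutralised TCEP.
8. If the TCEP portion is slower, omit the compound, or repeat the comparison with 0.5 mM TCEP or 0.5 to 5 mM β-mercaptoethanol. These doses fully preserve uptake by cysteine-free VcINDY, which makes them the first ones to try.
9. If neither portion is active, the comparison has not cleared TCEP. Work on protein quality and reconstitution without it before proposing a partner.

Once a condition passes, hold its reductant concentration constant in every sample, and use it to test your purest NaDC1 for sodium-dependent uptake.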